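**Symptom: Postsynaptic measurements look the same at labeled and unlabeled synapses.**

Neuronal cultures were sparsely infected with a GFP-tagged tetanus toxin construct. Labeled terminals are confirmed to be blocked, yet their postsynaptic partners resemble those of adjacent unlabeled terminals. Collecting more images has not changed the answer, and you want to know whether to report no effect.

**Likely cause:** Only the labeled terminals were tested. Trace toxin can cleave VAMP2 where GFP is undetectable, so controls may be silent under any cutoff, pulling the difference toward zero.

**Remedy:** Give sister cultures either toxin or matched reporter-only virus, sparsely and on the same day. Compare synapses at GFP-positive terminals across the groups, on GFP-free dendrites, with coverslips as replicates.

**Check:** Support for this cause is limited, so stain for uncleaved VAMP2 and compare your unlabeled terminals with toxin-free ones. Meanwhile, treat the null as inconclusive.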